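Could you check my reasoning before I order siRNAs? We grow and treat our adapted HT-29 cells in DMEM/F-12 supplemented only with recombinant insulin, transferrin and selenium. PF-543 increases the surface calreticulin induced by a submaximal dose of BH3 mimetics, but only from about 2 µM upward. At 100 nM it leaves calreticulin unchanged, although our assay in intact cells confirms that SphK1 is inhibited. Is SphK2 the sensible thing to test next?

Yes, it is. A micromolar requirement can mislead when the medium contains serum, whose sphingosine-1-phosphate (S1P) may replace what inhibited SphK1 no longer makes. Such cultures need testing in delipidated serum. Your medium contains no serum or other source of S1P, so you can read the titration as usual.

SphK1 is already blocked at a dose that does nothing to calreticulin, and the response begins where PF-543 engages SphK2. Order the SphK2 siRNAs and repeat the stimulus after knockdown, with and without 100 nM PF-543, to help distinguish SphK2 involvement from an off-target effect.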